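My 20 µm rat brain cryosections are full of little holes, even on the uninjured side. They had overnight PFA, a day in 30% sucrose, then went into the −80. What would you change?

Those are almost certainly ice crystal holes, from slow freezing in the −80 and probably incomplete cryoprotection. I'd change both steps.

- Leave the brains in sucrose until they sink. After overnight PFA, use 15% sucrose in PBS at 4 °C for about a day, then 30% for two to three days. One day is rarely enough for a whole rat brain, though 3 to 5 mm slabs equilibrate faster.
- Freeze quickly. Blot off surface liquid and immerse in isopentane chilled on dry ice to about −40 to −50 °C for 30 to 60 seconds, or until an OCT block turns fully white. Powdered dry ice also works well. Avoid direct liquid nitrogen, which tends to crack the brain.
- Store the brains tightly wrapped at −80, and let them equilibrate in the cryostat for 30 to 60 minutes before cutting at about −20 °C.

Try this on one spare brain first. If you still see holes, look at their shape. Smooth, round ones lined by endothelium are vessels distended by perfusion, so lower the pressure if you perfuse. Tears aligned with the cutting direction point to the blade or a block that is too cold.

Refreezing won't repair the existing brains. They may still do for gross lesion outlines, but try deeper and more superficial regions before trusting them for cell counts or fine morphology.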